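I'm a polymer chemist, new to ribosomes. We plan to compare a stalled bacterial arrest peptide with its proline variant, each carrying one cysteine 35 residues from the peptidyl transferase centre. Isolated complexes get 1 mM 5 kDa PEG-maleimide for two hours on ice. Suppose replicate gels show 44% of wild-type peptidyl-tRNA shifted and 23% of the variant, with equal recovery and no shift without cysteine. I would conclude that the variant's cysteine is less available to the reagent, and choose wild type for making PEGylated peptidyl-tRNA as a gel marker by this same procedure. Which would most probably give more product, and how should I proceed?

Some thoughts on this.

Could something other than the cysteine be carrying the PEG? Many bacterial tRNAs contain thiouridine, and amines can react slowly with maleimide. But nothing shifts without cysteine, so I can set both aside.

Could the variant be labelled well and then lost? Its ester bond might hydrolyse, or a weaker stall might release the chain. Either would remove material from the peptidyl-tRNA bands. Recovery is equal, so I doubt that loss explains a nearly twofold gap.

Does less shift mean a less available cysteine? At 35 residues, it should lie near the tunnel exit. Small changes in position matter there for a bulky reagent. Compaction, contact with the ribosome or a different stall site could each reduce labelling. So could a less reactive thiol. Your wording is reasonable, though the gels cannot identify the structural cause.

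Does that uncertainty affect the marker? I don't think so. You will make it by the same procedure, and the shifted band is itself the product you want. Whatever the mechanism, you have already measured the relevant yield. The remaining concern is keeping it intact, since the peptide's ester link to tRNA is sensitive to alkali and heat.

I fully expect wild type to give more, about 1.9 times as much for equal input. Go ahead with 1 mM PEG-maleimide for two hours on ice, then quench and recover as usual. Keep the marker in frozen, RNase-free aliquots near pH 5, and run it on a neutral gel without boiling.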